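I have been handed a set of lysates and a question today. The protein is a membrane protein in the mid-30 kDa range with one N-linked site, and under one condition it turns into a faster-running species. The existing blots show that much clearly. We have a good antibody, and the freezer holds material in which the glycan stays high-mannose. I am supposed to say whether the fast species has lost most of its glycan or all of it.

My first instinct is that a blot cannot tell, because the last sugar is only about 0.6% of the mass. But migration also reflects shape, charge and bound SDS, so that arithmetic settles nothing. One GlcNAc can produce a visible shift at this size. Support for that is thin, which means I need to check it with this protein.

The high-mannose material gives me the two standards: Endo H will leave exactly one GlcNAc, and PNGase F will leave none. I will denature in 1% SDS at room temperature to avoid aggregation, add nonionic detergent to protect PNGase F, and take both reactions to completion.

The digests must be neighbours on the gel, with untreated material beside Endo H and my unknown beside PNGase F. I want light, matched loading.

If I get a repeatable gap, alignment with the lower standard favours total loss, while a slightly higher position points to leftover sugar. Without a gap, I will report the question as unresolved.

I should digest the unknown too. Movement with PNGase F would confirm glycan, although staying put would not exclude a resistant stub.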